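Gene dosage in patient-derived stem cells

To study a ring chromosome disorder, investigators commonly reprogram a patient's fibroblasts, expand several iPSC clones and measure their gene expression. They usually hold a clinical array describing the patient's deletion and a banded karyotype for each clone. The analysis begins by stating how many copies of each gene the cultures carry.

Copying the patient's breakpoints onto every clone can mislabel much of the chromosome. Rings may lose or duplicate large segments in iPSCs, even when the fibroblasts are stable and every metaphase retains a ring. Banding reveals the shape but resolves the content poorly. For each clone, therefore, take DNA from the harvest that supplies the RNA and run a copy-number array with SNP probes. Convert calibrated log2 ratios using C = 2 × 2^L, and assign whole numbers only where they fit within noise. Until this measurement confirms them, the patient's breakpoints are provisional.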